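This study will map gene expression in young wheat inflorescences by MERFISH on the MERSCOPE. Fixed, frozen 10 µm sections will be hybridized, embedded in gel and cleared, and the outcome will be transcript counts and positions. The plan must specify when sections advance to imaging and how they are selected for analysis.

Sections will advance by elapsed time. This tissue remains visible after days of clearing yet yields good data, so requiring transparency would exclude usable slides.

We will digest with proteinase K for one day at 47 °C, then continue in enzyme-free clearing buffer at 37 °C for one to four days. Before imaging, we will inspect autofluorescence, photobleach for 3 hours if it is high, and confirm nuclear DAPI staining. Because these inspections cannot guarantee transcript capture, spares will be mounted. Visible sections will be imaged, and selection will follow imaging.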